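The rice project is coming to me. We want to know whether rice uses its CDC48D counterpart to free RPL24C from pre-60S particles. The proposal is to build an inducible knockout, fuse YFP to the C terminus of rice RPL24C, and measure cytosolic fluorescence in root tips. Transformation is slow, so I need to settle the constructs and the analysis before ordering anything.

I shouldn't stake this on the substrate fusion. In Arabidopsis root meristems it has a bright cytosolic baseline and loses signal after CDC48D knockout, yet knockout callus holds more native RPL24C in its cytosolic 60S fractions. Whether the baseline obscures retention or the tag impairs recycling is unresolved. The effect isn't established for rice, but I should plan for it.

First, I'll make a rice YFP-NOG1-1 reporter and introduce it into the knockout line. The Arabidopsis version is normally nuclear and becomes more cytosolic after knockout, making it the best first try. BUD20-YFP is my reserve.

Second, I'll pilot the Arabidopsis schedule of 5 µM β-estradiol on five-day-old seedlings, with imaging three days later. Rice may need a different dose or interval.

Third, I'll verify that the target has gone, for instance by losing an mScarlet tag on it.

Fourth, I'll image several induced roots and mock roots of equal age under the same settings. I'll subtract background and look for a cytosolic rise larger than the differences among controls. That would be indirect evidence, because the dependence of NOG1-1 departure on RPL24C release is an inference from yeast.

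Fifth, I'll examine native RPL24C. My starting recipe is callus taken six days after induction, detergent-free extraction, a 15% to 60% sucrose gradient, and mass spectrometry of the cytosolic 60S fractions. After normalizing to total signal, I'll look for more RPL24C, NOG1-1 and BUD20 than in wild type. This tells me what co-sediments, without showing release itself.

If we also build RPL24C-YFP, it gets the same induced and mock comparison. It stays only if it begins mainly nuclear and rises in the cytosol. A failure wouldn't separate masking from a tag artefact, and I won't claim a species difference with an unvalidated tag. I'm ordering the NOG1-1 construct first and reserving callus for gradients.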